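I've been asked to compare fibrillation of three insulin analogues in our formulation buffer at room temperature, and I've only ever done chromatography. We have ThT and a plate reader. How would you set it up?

I'd run all three side by side in a shaken 96-well plate and compare how long each takes to fibrillate. ThT brightens on binding fibrils, so expect a flat lag, a rise and a plateau. Start with a pilot to find the timescale.

- Prepare each analogue at the same concentration in formulation buffer, ideally product strength (about 3.5 mg/mL for most U100 insulins). Match zinc and preservative, which strongly affect stability, and pass through a low-binding 0.22 µm filter.
- Make about 1 mM ThT in water, filter it, keep it dark, and use it at 20 µM.
- Load six 150 µL wells per analogue in a black, clear-bottom plate, interspersing the analogues. Include buffer plus ThT blanks, fill the outer wells with water, and seal tightly with optical film.
- Read from the bottom every 10 minutes at 25 °C, with excitation at 440 nm and emission at 485 nm. Shake at about 600 rpm between reads and allow three to five days.
- Make a positive control beforehand by holding 2 mg/mL human insulin at pH 2 with 100 mM NaCl at 60 °C overnight. Use it with ThT to set a fixed gain with plenty of headroom.

Subtract the blanks and report each analogue's lag time and time to half maximum across three independent runs. Don't rank by plateau height, because different fibrils differ in brightness. Report flat wells as longer than the run time.

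If nothing rises, which is quite possible with zinc and phenolic preservatives, add one 3 mm glass bead per well. Next try 37 °C, bearing in mind that harsher conditions can change the ranking. For a storage question, also keep unshaken vials at room temperature and sample weekly.

Your chromatography provides the best cross-check: spin the endpoint samples and measure the remaining soluble insulin by HPLC, which catches aggregates that ThT misses.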